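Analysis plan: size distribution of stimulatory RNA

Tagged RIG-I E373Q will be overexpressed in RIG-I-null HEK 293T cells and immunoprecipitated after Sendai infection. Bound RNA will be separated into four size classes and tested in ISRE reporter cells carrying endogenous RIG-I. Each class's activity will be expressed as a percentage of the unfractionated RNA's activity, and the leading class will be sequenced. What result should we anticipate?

We expect the unfractionated reference to lie near background, which would make the percentages meaningless. Although E373Q recovers around threefold more RNA than wild type, that RNA fails to stimulate at a dose where wild type's does. Budgeting for one third of the usual activity would therefore be too optimistic.

Viral RNA capture by the mutant will instead be assessed by RT-qPCR of inputs and pulldowns, with pulldowns normalized to recovered protein. Fractionation and selection for sequencing will use a wild-type pulldown whose activity has first been confirmed against a GFP control.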